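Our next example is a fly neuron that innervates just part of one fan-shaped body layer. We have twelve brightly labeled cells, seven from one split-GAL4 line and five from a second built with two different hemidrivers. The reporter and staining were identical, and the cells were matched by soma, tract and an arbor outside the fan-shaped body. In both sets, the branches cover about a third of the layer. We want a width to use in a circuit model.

Now, when should a short arbor make you hesitate? The trouble arises when every example comes from one driver. A line can apparently truncate the neurons it labels, and then each new brain repeats the abnormality, however bright the image. In that position, you would check known types in the line and seek the target in another genotype before trusting its width.

But look at where our cells came from. The two lines share neither hemidriver, and they show the same coverage under the same labeling conditions. The cells were also matched on features other than width, so we did not create the agreement by picking short ones. A peculiarity of one line cannot account for this shape, and we already have our independent confirmation.

So we proceed in the ordinary way. Divide each arbor's width by its layer's width, report the mean and spread for twelve cells from two lines, and put about one-third coverage into the model. We need no correction and no full-width alternative. Plenty of neurons normally occupy only part of a layer.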